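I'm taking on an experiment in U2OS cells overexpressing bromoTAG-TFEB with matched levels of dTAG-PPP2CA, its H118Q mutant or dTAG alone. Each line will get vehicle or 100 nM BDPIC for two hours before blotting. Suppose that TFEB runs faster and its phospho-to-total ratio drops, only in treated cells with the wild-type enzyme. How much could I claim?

We're engaging a substrate through its tag, and that can sometimes remove the protein instead of modifying it. Covalent chloroalkane bridges do this to TFEB-Halo, for reasons still unclear, so that the band fades in place. To fool me, such a loss would have to pass for a change in phosphorylation.

But my bridge is BDPIC, joining bromoTAG to dTAG non-covalently, and this pairing works on TFEB at this dose and time. Simply having less protein also wouldn't give a faster band that depends on a functioning active site.

I could take the result at face value: BDPIC induces TFEB dephosphorylation through active PPP2CA. I'll go ahead with the six conditions as planned.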